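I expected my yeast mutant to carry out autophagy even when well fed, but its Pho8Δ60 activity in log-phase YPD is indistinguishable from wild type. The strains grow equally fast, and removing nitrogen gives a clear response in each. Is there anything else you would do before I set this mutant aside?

Yes, retest it under arrest. Fast proliferation can dilute activated Pho8Δ60 almost to background, even between equally fast strains, and your barely dividing starvation control cannot reveal that.

Treat three early-log cultures of each strain with fresh 200 mM hydroxyurea, which halts division without shutting off TORC1. Measure specific activity beforehand and after four and eight hours. Accumulation in the mutant alone indicates constitutive autophagy, while none makes your negative more convincing. Evidence beyond one allele is lacking, so confirm that treated wild type stays low and Sch9 stays phosphorylated.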